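When does a broken control prove less than it seems to? Shuffle the connection strengths of a trained, simulated neural network and its performance can collapse. That appears to show the value of learned wiring, but shuffling probably destabilises firing too. A random network with matched excitation and inhibition can perform nearly as well as the trained one.

Similarly, changing a bacterial kinase's tail tyrosines to phenylalanine prevents their phosphorylation, but probably also breaks a contact between subunits. Polysaccharide output drops, although phosphorylation actually inhibits production. Each intervention carries an uncounted second change.

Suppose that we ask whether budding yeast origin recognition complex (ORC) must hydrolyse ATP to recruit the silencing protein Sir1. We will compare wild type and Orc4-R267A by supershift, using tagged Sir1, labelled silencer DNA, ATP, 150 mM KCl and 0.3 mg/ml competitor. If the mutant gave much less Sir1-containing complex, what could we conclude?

This design also treats an intervention as selective, when shared structure may let it disturb two things.

| Case | Intended loss | Additional loss |
|---|---|---|
| Network | Learned wiring | Stable firing, probably |
| Kinase | Phosphorylation | Subunit contact, probably |
| ORC | Hydrolysis | ATP-stimulated DNA binding |

Less ORC on DNA would mean less Sir1 there, even if recruitment were perfect. Concluding that recruitment needs hydrolysis would therefore be unjustified.

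Remember that R267A footprints normally under mild conditions but, in origin gel shifts with this buffer, misses the approximately sevenfold stimulation that ATP gives wild type. Suspect the same at a silencer, and check by running both proteins without Sir1, with and without ATP. For the recruitment test, use wild type with ATPγS, which supports origin binding about as well as ATP does. Verify similar silencer occupancy with the two nucleotides, then compare the fraction of bound ORC that Sir1 supershifts. If recruitment survives with ATPγS, do not blame the mutant's failure on hydrolysis.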